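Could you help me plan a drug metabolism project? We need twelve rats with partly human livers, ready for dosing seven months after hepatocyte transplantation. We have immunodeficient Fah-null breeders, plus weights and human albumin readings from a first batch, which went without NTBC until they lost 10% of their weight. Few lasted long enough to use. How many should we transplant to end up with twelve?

Put NTBC rescue on fixed dates before you size the cohort. Beginning a week before transplantation, repeat 7 days at 0.2 mg/L and 4 days at 5 mg/L. Rats can suffer severe liver injury before their weight falls, so your present losses probably reflect late rescue. Use weight and clinical signs only to intervene sooner, and never stretch the phase: at nine days, expect to lose about half. Support for these settings is thin, so calibrate them in a few untransplanted rats, then calculate numbers from survival and engraftment under that schedule.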